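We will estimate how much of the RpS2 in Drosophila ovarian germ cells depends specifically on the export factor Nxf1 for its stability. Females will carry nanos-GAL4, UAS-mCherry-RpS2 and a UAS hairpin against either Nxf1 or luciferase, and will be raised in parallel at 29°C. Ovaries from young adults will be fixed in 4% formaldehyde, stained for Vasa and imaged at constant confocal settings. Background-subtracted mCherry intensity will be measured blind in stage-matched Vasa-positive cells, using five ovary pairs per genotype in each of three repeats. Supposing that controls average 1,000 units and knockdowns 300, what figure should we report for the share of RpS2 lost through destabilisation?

Your red signal begins as a transcript that must leave the nucleus, and Nxf1 is the main export receptor for bulk mRNA. Knocking it down can strand mCherry-RpS2 mRNA in the nucleus, where it is never translated and may be degraded. The GAL4 message uses the same route, so reporter transcription may fall too, as may the supply of translation machinery. The luciferase hairpin controls for GAL4 sharing and RNAi engagement, but reproduces none of this.

Whatever fusion is made must then enter the nucleolus and join a ribosomal subunit. If its partners are scarce, unassembled RpS2 may be degraded, but that would be a general consequence of failed export. Finally, your image records the standing amount of fluorescent tag, which reflects both production and removal. Synthesis falling to 30% with an unchanged half-life would give exactly 300 units, and a fall that large is quite plausible when bulk export is impaired.

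You can report a 70% reduction in mCherry-RpS2 fluorescence, but no figure for the share lost through destabilisation. That share could be zero, and reduced production probably explains much of the drop. To test specificity, compare mCherry alone with the same promoter and UTRs, plus another tagged ribosomal protein, and check reporter mRNA distribution by FISH. To quantify stability, follow an existing pool in both genotypes using a pulse-labelled or photoconvertible RpS2, correcting for growth and transfer from nurse cells to the oocyte.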